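To find chromosome segments that shape mate preference, geneticists give male flies a segment from another species and offer them that species' females. Rejection can remain total despite a real shift, probably because several cues each suffice. Hybrid females, a milder test, can reveal it. An extreme challenge gives the same answer across very different underlying states.

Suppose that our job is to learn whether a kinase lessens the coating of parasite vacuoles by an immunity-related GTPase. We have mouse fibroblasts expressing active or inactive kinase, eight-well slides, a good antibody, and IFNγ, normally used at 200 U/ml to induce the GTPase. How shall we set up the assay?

Again we choose how hard to push, and an overwhelming push leaves a modest influence no room to show. Full induction is our foreign female, and the kinase our single segment. The mechanism differs, probably being surplus GTPase, but we would likewise discard something that matters.

We need a milder test, and also a finer score, since a vacuole can lose much of its coat and remain positive. Titrate IFNγ between 0.1 and 200 U/ml, then compare the lines where loading is still climbing. Include a dose near threshold, provisionally 0.3 U/ml, and confirm similar GTPase expression. Locate vacuoles by phase contrast and record each one's intensity at a fixed, unsaturated exposure.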